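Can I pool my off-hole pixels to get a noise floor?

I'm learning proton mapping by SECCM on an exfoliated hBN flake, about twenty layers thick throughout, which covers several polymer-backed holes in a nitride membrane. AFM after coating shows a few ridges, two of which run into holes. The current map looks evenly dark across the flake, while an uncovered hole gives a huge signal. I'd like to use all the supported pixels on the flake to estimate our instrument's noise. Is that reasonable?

Yes, pool them.

The time to be careful is when the crystal itself lets protons through. With monolayer hBN, protons can cross at a wrinkle and apparently move along the cavity underneath until they reach a polymer-backed hole. Trapped water is the likely carrier, although that is inferred and observations are few. On such a sample, some supported pixels may contain real signal, so you would trace the ridges and take your blank from flat areas.

Your flake is about twenty layers thick. Proton current through hBN is already undetectable at around four layers, even at strained rims. Whatever lies beneath your ridges, protons from the pipette cannot get into it. You have no reason to mask those pixels or follow the ridges to other holes, and your evenly dark map is what one would expect.

I would do the calculation like this:

1. Average the settled end of each trace, say the final 100 ms if you dwell for 500 ms. The transient on landing would exaggerate the noise.
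2. Check the current between the two barrels to make sure that the meniscus made consistent contact. Drop failed landings.
3. Pool the remaining supported pixels on the flake. Calculate the mean and standard deviation of the signed currents. The mean estimates your offset, and the standard deviation estimates your noise for that averaging window.
4. Plot a histogram and look for a single population. A floor on the order of 10 fA is reasonable, depending on your amplifier and shielding.
5. Compare the covered holes with that distribution. They should be indistinguishable from it. Your uncovered hole already shows that the circuit works and the polymer conducts.

Quote the dwell time, averaging window and filter settings alongside the result, because the noise depends on them. Keep this dataset too, as it will serve as the thick-crystal negative control for later measurements made with the same settings.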